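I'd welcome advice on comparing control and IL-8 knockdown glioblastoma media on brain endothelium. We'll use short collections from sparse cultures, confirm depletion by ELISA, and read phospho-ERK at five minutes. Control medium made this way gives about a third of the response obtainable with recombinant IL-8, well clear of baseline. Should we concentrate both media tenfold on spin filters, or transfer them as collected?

Whenever a partial depletion is judged at one dose, it matters where that dose sits on the response curve. On the flat top, much of the stimulus can disappear unnoticed. Potent glioblastoma medium can conceal an IL-8 knockdown, probably because leftover ligand and other factors keep ERK saturated, and such medium has to be diluted.

For that to happen, though, the control must be near the cells' maximum. Yours reaches only a third of what IL-8 can evoke, so it is already on the slope, where losing a substantial contributor lowers the signal. Concentrating it would add handling and might carry it onto the plateau.

Transfer both media as collected. Warm them, replace the starvation medium completely, and lyse at five minutes. Expect any reduction to be partial, since other secreted factors also activate ERK.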